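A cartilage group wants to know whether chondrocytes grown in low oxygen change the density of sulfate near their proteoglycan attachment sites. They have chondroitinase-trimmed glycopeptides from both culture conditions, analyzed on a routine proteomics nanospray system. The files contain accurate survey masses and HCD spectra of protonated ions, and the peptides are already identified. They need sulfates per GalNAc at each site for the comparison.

Each ion is sprayed, weighed and then fragmented. Spraying gently appears to remove little sulfate, while HCD removes much, so fragments understate density but the existing positive-mode precursors can supply it without a negative run.

The neutral monoisotopic mass, corrected for adducts and other modifications, is M = peptide + 993.2809 + 379.1115k + 79.9568s, with k disaccharides beyond the hexasaccharide. Hence s = (M − peptide − 993.2809 − 379.1115k)/79.9568 must be an integer. There are k + 1 GalNAc residues, so density is s/(k + 1).

Evidence for retention is limited, so check both conditions for exactly coeluting lighter forms, which may signal source loss.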